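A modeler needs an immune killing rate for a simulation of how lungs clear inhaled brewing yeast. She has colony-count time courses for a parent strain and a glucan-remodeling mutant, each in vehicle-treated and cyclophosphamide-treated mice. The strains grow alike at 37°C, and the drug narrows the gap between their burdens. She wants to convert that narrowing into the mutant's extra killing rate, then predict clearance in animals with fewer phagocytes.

Burden reflects growth minus killing. With equal inocula, the parent-minus-mutant log10 gap at time t is (Δg + Δk)t/2.303, where Δg is the mutant's average growth shortfall and Δk its extra killing rate. Narrowing isolates killing only if treatment leaves Δg unchanged. However, mice approach 38°C nightly, where mutants normal at 37°C can fail, and cyclophosphamide can cool them about 1°C. Therefore, measure growth across 36–39°C, average Δg over each group's round-the-clock core temperatures, and subtract it from 2.303 × gap/t. This correction is tentative, so check it in treated mice warmed to control temperatures.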